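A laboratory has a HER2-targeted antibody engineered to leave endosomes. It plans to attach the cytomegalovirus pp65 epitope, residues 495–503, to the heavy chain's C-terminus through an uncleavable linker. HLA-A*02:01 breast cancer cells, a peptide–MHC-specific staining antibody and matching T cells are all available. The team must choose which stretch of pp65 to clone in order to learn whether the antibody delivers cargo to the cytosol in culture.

**Question 1. Most people would first clone 480–503, saving the proteasome a cut. Why would that mislead?**

That cut is what ties presentation to the cytosol. With its C-terminus already finished, the epitope can load surface HLA from outside, even with an upstream flank and an antibody attached. This background can make up most of the signal, so an antibody that never escapes could appear successful. Controls expose the problem, but only a new construct removes it.

**Question 2. Which stretch should the team use, and how should it confirm the choice?**

It should start with 480–516. The 15 upstream residues stay because a minimal epitope placed directly on the linker may not be presented. The 13 downstream residues block surface loading and are enough to be processed. Tails of one to six also block loading but fail after uptake, probably through poor proteasomal removal. Seven is the working minimum, and 13–16 is preferable.

These numbers rest on one antibody platform, so the team should compare endings at 510, 516 and 519. It should incubate cells for 3 hours at 4 °C and, separately, 18 hours at 37 °C, using about 4 µM for staining or 0.2–1 µM for T cells. The winner is the strongest construct that is positive warm and negative cold.

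**Question 3. What would establish that the remaining signal comes through the cytosol?**

Signal should fall to background with an escape-deficient antibody, and on HER2-negative cells bearing HLA-A*02:01. Deleting the peptide transporter TAP should reduce it substantially. Blocking the proteasome, ERAP1 or ER-to-Golgi traffic should almost eliminate T cell activation, leaving responses to pulsed minimal peptide intact. An incomplete block points to more than one route. Interferon-gamma is the right readout with these drugs, since their toxicity distorts lysis.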